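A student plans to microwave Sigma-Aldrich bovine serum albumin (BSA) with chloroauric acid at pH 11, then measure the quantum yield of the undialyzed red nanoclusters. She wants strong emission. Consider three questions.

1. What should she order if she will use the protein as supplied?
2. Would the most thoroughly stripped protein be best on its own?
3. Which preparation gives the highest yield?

Quantum yield in this synthesis depends on the albumin's grade and fatty acid content.

1. She should order non-defatted ≥98% BSA, because the ≥96% grade gives roughly 30% lower yield.
2. No. Adding palmitic acid to defatted BSA raises the yield by about a quarter, so leaving it fat-free sacrifices emission.
3. She should use defatted ≥98% BSA with six equivalents of palmitic acid. That means adding 62 µL of a 15 mg/mL ethanol stock per 40 mg protein, before or immediately after synthesis.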